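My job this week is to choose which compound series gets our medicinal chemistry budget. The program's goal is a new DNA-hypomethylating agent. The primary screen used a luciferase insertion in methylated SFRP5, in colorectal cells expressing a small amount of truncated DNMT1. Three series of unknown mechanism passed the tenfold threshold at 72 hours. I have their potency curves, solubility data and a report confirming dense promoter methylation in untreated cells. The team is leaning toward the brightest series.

Before ranking anything, I need to know which series actually removes methylation. In this background, an EZH2, EED or class I HDAC inhibitor could pass our threshold while leaving methylation untouched. The residual DNMT1 probably anchors those repressors poorly, so the report on untreated cells offers no assurance that induction requires demethylation. Funding the brightest series could mean spending the budget optimizing an HDAC inhibitor.

I will make funding conditional on promoter bisulfite sequencing after 72 hours with an active, tolerated dose from each series. Vehicle, decitabine and mocetinostat will run alongside. I expect both drugs to induce, but only decitabine to demethylate.

Series that lower methylation will then compete on potency and solubility. Those that induce without lowering it will be set aside as likely chromatin-acting compounds. If none lowers it, none gets this budget.

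For later analogs, a UHRF1-hypomorphic reporter could be a useful filter, since histone-directed drugs should register much less there. Support for that selectivity is limited, so I will test it with the same controls first.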